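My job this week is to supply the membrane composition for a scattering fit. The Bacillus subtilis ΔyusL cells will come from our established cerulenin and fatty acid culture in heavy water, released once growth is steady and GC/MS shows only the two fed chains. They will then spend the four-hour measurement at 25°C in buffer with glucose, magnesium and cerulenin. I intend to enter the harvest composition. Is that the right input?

A GC/MS profile describes the cells at sampling and stays useful while their chain shares hold still. I would worry if these cells were just starting on supplied fatty acids, when shedding native chains and adapting reportedly takes five to eight 1:20 passages and needs tracking throughout.

Mine will already have reached that endpoint. They will then sit in a buffer where the fatty acid shares of adapted cells barely move over four hours at 25°C. I'll put the harvest values into the fit.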